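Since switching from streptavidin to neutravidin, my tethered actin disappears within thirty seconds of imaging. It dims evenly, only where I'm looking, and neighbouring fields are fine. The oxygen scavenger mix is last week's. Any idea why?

This is almost certainly photobleaching, and my bet is on the week-old scavenger. Even dimming confined to the illuminated field means the dye is dying. If the neutravidin weren't holding, you'd see filaments flapping or leaving whole, in neighbouring fields too.

Make the mix fresh, with final concentrations of about 0.2 mg/ml glucose oxidase, 0.04 mg/ml catalase, 4.5 mg/ml glucose and 10 to 20 mM fresh DTT. Spin the enzyme stock to clear aggregates, and add it to the glucose-containing buffer just before loading. Once combined, they consume glucose and produce acid, so a complete mix is best used within an hour. Seal the channel ends with grease or VALAP to keep oxygen out.

The quickest test is to image two neutravidin channels at identical settings, one with old mix and one with fresh, giving each a few minutes to deplete the oxygen. If the fresh one lasts, you're done.

If both fade, check whether someone has changed the laser power, filters or TIRF angle, and whether the laser stays on between frames. Start with 50 to 100 ms exposures every two to five seconds, at the lowest power that shows filaments clearly. If the illumination is unchanged, suspect the ingredients: confirm that the glucose went in, check that the pH is still around 7 to 7.5, and make new enzyme stocks from powder.

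Should you still need longer movies, try 2.5 mM protocatechuic acid with about 50 nM protocatechuate dioxygenase and 1 to 2 mM Trolox, which acidifies much less. Whichever system you use, snap-freeze the enzymes in single-use aliquots, and focus on one field before moving to a fresh one to record.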